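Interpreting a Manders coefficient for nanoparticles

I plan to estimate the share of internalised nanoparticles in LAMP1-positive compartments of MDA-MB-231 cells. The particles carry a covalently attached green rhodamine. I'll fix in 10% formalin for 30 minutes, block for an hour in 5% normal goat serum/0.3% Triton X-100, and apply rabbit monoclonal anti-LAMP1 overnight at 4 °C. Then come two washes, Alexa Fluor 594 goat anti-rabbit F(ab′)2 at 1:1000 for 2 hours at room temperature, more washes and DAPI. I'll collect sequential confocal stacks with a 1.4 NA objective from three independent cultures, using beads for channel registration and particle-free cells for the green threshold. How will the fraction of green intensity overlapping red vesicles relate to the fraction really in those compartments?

The Manders coefficient sums green intensity within the red mask and divides it by total green. With covalently attached dye, green follows the particles, so accuracy depends on the mask. Nonspecific secondary binding could enlarge that mask, but only if it rivalled LAMP1 vesicles in brightness. A dilute F(ab′)2 after goat serum blocking should leave just a faint haze, well below the signal from this abundant protein.

Your measured fraction should therefore approximate the true share in LAMP1-positive compartments, within confocal resolution. Calculate it in 3D inside each cell, including vesicle lumens in the mask, and report the mean and spread across your three cultures.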